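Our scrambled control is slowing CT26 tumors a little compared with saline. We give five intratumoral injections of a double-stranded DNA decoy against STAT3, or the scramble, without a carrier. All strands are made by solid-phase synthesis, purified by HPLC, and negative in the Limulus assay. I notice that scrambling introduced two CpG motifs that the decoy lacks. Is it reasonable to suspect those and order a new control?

Yes, redesign the control. Blaming CpG is risky when DNA comes from bacteria, because immunostimulants that the Limulus assay misses can travel with it. That is when Triton X-114 extraction should come first. Your strands were chemically synthesized, so that source of contamination is absent and extraction is unnecessary.

Order a scramble without CpG motifs, keeping the length, base composition, and backbone chemistry the same. Run it beside the old scramble and saline on the same schedule. If only the old scramble delays growth, the motifs are the likely cause.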